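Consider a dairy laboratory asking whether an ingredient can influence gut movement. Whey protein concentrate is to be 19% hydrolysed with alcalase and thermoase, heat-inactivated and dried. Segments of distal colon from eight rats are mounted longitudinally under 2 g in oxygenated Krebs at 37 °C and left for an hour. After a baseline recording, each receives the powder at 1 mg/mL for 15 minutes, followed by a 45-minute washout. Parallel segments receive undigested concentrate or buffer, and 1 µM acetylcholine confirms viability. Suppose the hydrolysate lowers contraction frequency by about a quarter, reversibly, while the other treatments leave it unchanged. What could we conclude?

Your transducer reports longitudinal muscle force, whose rhythm responds to anything acting on pacemaker cells, nerves or muscle. Besides peptides, the powder carries the processing enzymes, and active proteases can alter colonic activity through protease-activated receptors. However, at a typical enzyme loading, you would have roughly 10 µg/mL of enzyme protein or less before allowing for inactivation. Thermoase is relatively heat tolerant, but an appreciable fraction would have to survive both heating and drying, which is unlikely after a proper inactivation step. Denatured enzyme cannot cleave receptors and is only a trace of extra protein. Recovery on washout also argues against digestive damage.

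Salts from pH adjustment and the liberated peptides add only a few milliosmoles per litre, roughly, to buffered Krebs at about 300, which is too little to explain this slowing. If hydrolysis had produced nothing active, you would expect the same flat response as with undigested concentrate, while rundown would appear in buffer and would not reverse.

You can conclude that the hydrolysate reversibly slows spontaneous contractions in isolated rat distal colon at 1 mg/mL, most likely through peptides released by hydrolysis. An inactivated enzyme blank would tighten that attribution. Whether eating the ingredient changes transit remains a separate question.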